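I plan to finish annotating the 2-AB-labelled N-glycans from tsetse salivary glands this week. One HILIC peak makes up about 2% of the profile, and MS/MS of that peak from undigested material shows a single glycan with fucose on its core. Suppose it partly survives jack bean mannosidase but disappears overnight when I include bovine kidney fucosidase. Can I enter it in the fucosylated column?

When would that disappearance mislead me? Minor tsetse saliva glycans that end in GlcNAc and have no fucose can also partly survive mannosidase and then vanish in the combined overnight digest. If the loss were all I had, I would need a separate β-N-acetylglucosaminidase digest and a mass check before counting the peak.

Here, though, fragmentation establishes the fucose in material that has met neither enzyme. Nothing that happens in the digest tube can undo that evidence. I'll enter the peak as fucosylated and move on to the next one.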